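Rules tend to treat the cases they were built on as typical of everything. Software taught to trace blood vessels in eye and chick membrane photographs can turn a single broad vessel in fluorescent skin into a web of small ones, perhaps because its width and texture are new. Hand counts expose the surplus branches.

People do it too. Researchers accustomed to human serum expect one transporter to carry much of the cholesterol leaving immune cells. With mouse serum it carries little, possibly for lack of a suitable receiving particle. Both errors lean toward the familiar case.

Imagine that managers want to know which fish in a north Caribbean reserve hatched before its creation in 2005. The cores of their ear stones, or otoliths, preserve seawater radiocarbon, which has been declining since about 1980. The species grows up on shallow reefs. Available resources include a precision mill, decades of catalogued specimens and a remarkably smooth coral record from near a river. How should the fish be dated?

The ready-made calendar comes from another creature, and would treat every fish as a piece of that coral. It stands where the training photographs and human serum stood. Although river water can lower radiocarbon, such a coral can read about five parts per thousand above local fish. Matching cores to it would make them roughly two years too young, crediting the reserve with fish that predate it.

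Location cannot reveal even the sign of this offset, so it has to be measured. The outer edge of an adult's otolith formed shortly before capture, giving material of known date. Mill about 0.2 mm from 25 to 30 archived specimens covering several sites and thirty years, and plot radiocarbon against formation date. Compare that line's height and slope with the coral's, then date the reserve's fish from the otolith line.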